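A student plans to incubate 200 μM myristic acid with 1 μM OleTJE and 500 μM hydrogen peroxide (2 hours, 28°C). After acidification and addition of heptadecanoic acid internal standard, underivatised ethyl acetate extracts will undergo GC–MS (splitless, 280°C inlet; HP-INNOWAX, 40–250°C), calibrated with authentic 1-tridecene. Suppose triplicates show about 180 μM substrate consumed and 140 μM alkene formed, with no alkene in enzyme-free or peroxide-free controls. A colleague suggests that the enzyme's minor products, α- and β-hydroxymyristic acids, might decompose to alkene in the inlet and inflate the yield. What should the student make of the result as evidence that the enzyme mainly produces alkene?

Your extracts contain hydroxy acids that the tridecene standards and both controls lack, so an inlet artefact would not cancel. The chemistry is possible, since β-hydroxymyristic acid can lose water and carbon dioxide to give tridecene. However, simple dehydration to the unsaturated acid competes, and the α-isomer tends to give tridecanal.

Consider the size required. For alkene to fall below half of the 180 μM consumed, over 50 μM of the signal would have to be artefactual. The enzyme would need to make at least 90 μM hydroxy acid, with more than half converting specifically to 1-tridecene during injection. A small contribution is credible, but such efficient conversion without a dehydrating reagent is unlikely.

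Heptadecanoic acid also tracks myristic acid better than it tracks a volatile hydrocarbon, so their losses need not cancel. Evaporation would lower the alkene result, while selective loss of the standard would raise it. Both extract well after acidification, making the required inflation of over 1.5-fold improbable.

The student should take this as good evidence that alkene is the main product, at about 78% of substrate consumed. Injecting authentic β-hydroxymyristic acid or silylating an aliquot would refine that percentage, but is unlikely to change the conclusion.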